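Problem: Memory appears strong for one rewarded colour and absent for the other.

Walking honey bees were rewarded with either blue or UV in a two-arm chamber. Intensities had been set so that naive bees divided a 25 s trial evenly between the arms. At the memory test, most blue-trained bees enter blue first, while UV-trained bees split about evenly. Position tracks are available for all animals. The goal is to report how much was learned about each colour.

Likely cause: The starting point for first entry was never 50%. Occupancy is roughly the fraction entering multiplied by the mean stay. Because UV tends to hold bees longer, equalising occupancy dims it until fewer enter. If only a third would choose it anyway, an even split after training is a gain, and a blue majority may reflect no learning.

Check: Extract first entries from the naive tracks, then plot the fraction in each arm second by second. An early blue lead that UV later overtakes reveals cancelling biases. Longer retention is a plausible but unproven explanation, so also compare how often bees leave each light presented alone.

Remedy: Run controls with the same light exposures as each trained group, since a few brief exposures can themselves lower preference. For each colour, report the trained fraction entering it first minus the corresponding control fraction, with a confidence interval. Compare their time courses too.

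Prevention: Fit first entry against log intensity ratio, choose the 0.5 point and verify it in new bees. Alternatively, try blue with green, which can balance on both measures.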